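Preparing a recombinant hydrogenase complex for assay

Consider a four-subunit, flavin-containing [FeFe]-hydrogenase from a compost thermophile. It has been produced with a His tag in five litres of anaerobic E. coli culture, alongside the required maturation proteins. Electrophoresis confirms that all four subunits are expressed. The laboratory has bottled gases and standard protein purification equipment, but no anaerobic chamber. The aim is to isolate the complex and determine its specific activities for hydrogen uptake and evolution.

Most workers would reach first for a commercial detergent reagent, which seems mild and works in a closed vessel. However, the resulting complex may purify and yet be tens of times less active than it should be. The better default is sonication in buffer containing dithiothreitol (DTT) and flavin mononucleotide (FMN). Concern about oxygen is a weak reason to avoid it, because simple gassing can preserve active enzyme.

1. Saturate the buffers with nitrogen. Flush the cell material with argon at every stage.
2. Suspend the cells in 50 mL of 50 mM Tris-HCl, pH 7.5, containing 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Supplement with lysozyme and DNase I.
3. Immerse the probe and sonicate under argon at about 20% amplitude for 5 seconds in every 10. Keep the suspension below 10 °C in ice water. Allow roughly 20 minutes of pulse time, stopping when protein release or activity plateaus.
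4. Centrifuge in sealed tubes for 20 minutes at 20,000 × g and 4 °C. Apply the supernatant promptly to nickel resin equilibrated in the buffer without FMN.
5. Determine activity per milligram in extract and eluate. Monitor benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer, using nitrogen-saturated buffer as the control. Begin with about 20 µg of purified protein.
6. Measure hydrogen evolution from reduced methyl viologen. Activity with natural partners requires separate assays.

For an unfamiliar enzyme, establish that the resin withstands dithionite and compare buffers with and without it. The single-subunit enzymes HydA1 and CpI reportedly deteriorate faster without fresh dithionite, even under anaerobic conditions.

The preference for sonication is founded on one complex, and HydA1 and CpI tolerate BugBuster. Detergent damage, oxidation and cofactor loss all remain possible explanations, so the buffer and the disruption method should be adopted together. Where chemical lysis is necessary, validate it against sonication on a divided pellet with the same additives.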